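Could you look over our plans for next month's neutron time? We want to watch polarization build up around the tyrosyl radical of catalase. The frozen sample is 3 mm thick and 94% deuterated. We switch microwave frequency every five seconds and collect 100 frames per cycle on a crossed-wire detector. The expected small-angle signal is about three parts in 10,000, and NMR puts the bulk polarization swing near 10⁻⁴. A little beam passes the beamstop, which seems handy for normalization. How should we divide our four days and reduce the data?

Give about half your time to matched solvent, keeping the microwave cycle, trigger, frames, geometry and beamstop unchanged. Wire detectors can have their own frame-locked modulation, around 7 × 10⁻⁴ per pixel, whose phase steps between rows. Even illumination largely averages it away, but a bright leak hits few pixels and spreads their modulation along the wires. At low Q, this can cancel your signal, however long you count.

1. Reduce the leak, and do not normalize by it. Your transmission should change by about 0.1ΔP, or 10⁻⁵, far less than the detector may contribute.

2. Put both runs on one scale and subtract each run's cycle mean to obtain Z(Q,k) for frame k. This removes only static background.

3. Calculate C = (2/100)ΣZ cos(2πk/100) and S = (2/100)ΣZ sin(2πk/100).

4. Subtract the solvent's C and S from those of catalase at every Q. Both matter, because artefact and signal may differ in phase.

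The size quoted comes from one detector, so measure yours in the solvent run. The subtraction assumes it behaves alike in both runs.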